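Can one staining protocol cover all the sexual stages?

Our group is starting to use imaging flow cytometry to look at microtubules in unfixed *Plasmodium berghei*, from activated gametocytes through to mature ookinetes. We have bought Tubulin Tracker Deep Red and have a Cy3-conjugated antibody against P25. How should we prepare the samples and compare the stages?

The usual approach is to add the dye directly to every stage and compare brightness, but that assumes equal entry. Activating males, male gametes and 4-hour zygotes do label that way. Intact 24-hour ookinetes scarcely label at all, although roughly 60 microtubules run beneath their pellicle. You could end up reporting that the cytoskeleton disappears just when it has been built.

The remedy is a short lipid treatment ahead of the stain.

1. Enrich PBS with HEPES (2 mM), glucose (2 mM), sodium bicarbonate (0.4 mM) and BSA (0.01%). Use this through step 4.
2. Collect the cultures, separate clustered ookinetes with a 26-gauge needle, and save some to stain intact.
3. **Partially permeabilize 24-hour samples for 2 minutes with L-α-lysophosphatidylcholine at 250 µg/mL, and wash it out.** Anything collected by 4 hours can bypass this step. For ages in between, try both preparations, as the point at which entry fails is unknown.
4. Add the tracker (1:2000) and anti-P25, and leave for 45 minutes at room temperature.
5. Resuspend in Dulbecco's PBS lacking calcium and magnesium, pass through a 40 µm filter and collect images.
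6. Identify females, zygotes and ookinetes by P25, then by circularity and aspect ratio, without requiring tubulin signal. Roundness will not distinguish an unfertilized female from an arrested zygote.

Reports from different labs disagree and the evidence is slim, so use the saved cells as your own test. You are looking for a fluorescent periphery that appears only after treatment. Even then, some ookinetes will remain dark, so give the labeled fraction. If it is low, vary lipid strength and timing, and settle on the gentlest effective condition that keeps their shape. Whether they stay alive and motile is unverified.

Compare stages by where the signal lies, since unequal access makes brightness unreliable as a measure of polymer. If an array seems to be missing, confirm that by immunofluorescence on fixed cells or by electron microscopy.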